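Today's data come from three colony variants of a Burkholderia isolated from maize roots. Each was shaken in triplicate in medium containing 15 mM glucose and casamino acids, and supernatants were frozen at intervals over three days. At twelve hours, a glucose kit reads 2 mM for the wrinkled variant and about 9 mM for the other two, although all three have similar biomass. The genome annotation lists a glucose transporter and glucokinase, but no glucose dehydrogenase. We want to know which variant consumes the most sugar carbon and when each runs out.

You may be tempted to multiply the missing 13 mM by six and declare the wrinkled variant the winner. But that 78 mmol of carbon per litre is only an upper bound. These bacteria can oxidize glucose to gluconate, which sits in the medium with all six carbons, invisible to your kit. Very different glucose losses at similar biomass should make you suspicious.

Doesn't the genome rule that out? It does not. Burkholderia with no annotated glucose dehydrogenase can accumulate roughly a third to nine tenths of the supplied glucose as gluconate, depending on the colony variant, and draw it down once glucose is low. Amino acids can support growth in the meantime. That range rests on narrow evidence, so you must measure your own cultures instead of applying it as a correction.

First, gather uninoculated medium and cell-free supernatants from early growth through stationary phase. You need close sampling around glucose depletion, since each variant's gluconate may peak at a different time.

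Second, measure glucose and gluconate in the same samples, by separate enzymatic assays or proton NMR with an internal standard. Check for 2-ketogluconate too.

Third, and this matters most, add them. Call the total S, in mM. Net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L. Suppose our wrinkled variant had 10 mM gluconate and no 2-ketogluconate. Its pool would be 12 mM, and it would have consumed just 18 mmol of carbon per litre.

Fourth, plot each compound and S against growth. Use the scatter among replicates to decide when S first falls, and read both the ranking and the time of exhaustion from S.

Finally, ask whether the biomass is plausible given the carbon removed, counting amino acids and any organic acids. Remember that consumed carbon also goes to respiration and other secreted products.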